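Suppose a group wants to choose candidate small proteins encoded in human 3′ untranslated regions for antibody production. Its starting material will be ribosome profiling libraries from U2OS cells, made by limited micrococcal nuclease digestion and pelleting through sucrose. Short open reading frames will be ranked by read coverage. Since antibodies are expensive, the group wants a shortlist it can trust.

Most people would first raise the salt to dislodge anything that is not translating, then trust whatever coverage survives. With limited digestion, this can enlarge the very background it was meant to remove. The 3′UTR share is greater at 350 mM than at 100 mM, reaching roughly one mRNA read in five, and it shrinks as digestion increases. These fragments pellet with ribosomes, but they might be weakly protected or merely undercut RNA. Coverage alone cannot justify an antibody.

Published outcomes are not uniform across labs, so test the libraries' sensitivity first. From one batch of intact cells, prepare duplicate mild digests (100 U, 40 minutes) at each salt and duplicate heavy digests (600 U, 2.5 hours) at 350 mM, isolating ribosomes identically. A decline beyond duplicate scatter shows that the preparation influences the signal, though it leaves the signal's origin open.

The mild high-salt recipe also prevents reading frame analysis. Build the shortlist from standard lower-salt RNase I libraries made under one fixed recipe, and advance candidates whose footprints follow the predicted frame.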